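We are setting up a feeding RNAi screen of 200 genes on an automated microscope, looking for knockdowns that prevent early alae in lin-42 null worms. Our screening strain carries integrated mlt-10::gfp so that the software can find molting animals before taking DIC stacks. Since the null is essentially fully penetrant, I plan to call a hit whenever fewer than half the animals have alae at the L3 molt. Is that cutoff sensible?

With that cutoff, even empty vector could be a hit. The mlt-10::gfp array itself prevents early alae in most lin-42 nulls, so the unmarked mutant's penetrance does not apply.

Before screening, grow marked and unmarked nulls in parallel on empty-vector bacteria. Score at least 20 of each at the L3 molt for any alae and complete alae. If the marked baseline is low, stage by vulval invagination without a reporter, or try elt-5::his-24::mCherry for locating animals and validate it the same way. Then set your cutoff, and confirm every hit in reporter-free worms.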